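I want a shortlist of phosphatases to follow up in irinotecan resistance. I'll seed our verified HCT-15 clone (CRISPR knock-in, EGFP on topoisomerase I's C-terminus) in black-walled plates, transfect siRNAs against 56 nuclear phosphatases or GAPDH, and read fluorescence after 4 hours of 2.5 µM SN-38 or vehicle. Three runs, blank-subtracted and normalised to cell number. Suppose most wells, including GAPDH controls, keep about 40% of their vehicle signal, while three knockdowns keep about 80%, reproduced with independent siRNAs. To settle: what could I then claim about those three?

Camptothecins trap topoisomerase I on DNA and trigger its proteasomal degradation, so a fall to 40% in four hours is plausible. Retaining 80% cuts that loss to a third, and agreement between independent siRNAs makes off-target effects unlikely.

The EGFP tag could alter the enzyme's behaviour. However, the fusion is expressed from its own locus, is present in every well and shows the expected drug response in controls. To create false hits, it would have to introduce a dependence on these particular phosphatases, which is unlikely.

A knockdown could also act indirectly, for example by reducing the transcription that helps trigger degradation. That would change the mechanism while leaving the hit real. Simple differences in cell number or starting abundance are largely handled by the normalisation and matched vehicle wells.

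The supported claim is that each of the three phosphatases is needed, directly or indirectly, for the full SN-38-induced loss of tagged topoisomerase I in HCT-15 cells, most likely through degradation. That makes a sound shortlist, although it does not yet show direct dephosphorylation or altered resistance. Follow up with topoisomerase I immunoblots in parental cells, with and without proteasome inhibition, and SN-38 survival assays. If degradation promotes resistance, these knockdowns should sensitise the cells.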